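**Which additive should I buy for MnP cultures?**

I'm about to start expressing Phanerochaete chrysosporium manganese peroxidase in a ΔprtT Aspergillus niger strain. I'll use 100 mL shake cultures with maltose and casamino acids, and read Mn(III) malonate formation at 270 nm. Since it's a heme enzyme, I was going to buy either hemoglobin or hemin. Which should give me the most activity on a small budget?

Start with autoclaved soy protein at 5 g/L or skim milk at 7.5 g/L. Despite lacking heme, both match or beat hemoglobin in this setup, whereas hemin may do nothing. Skip albumin, whose weaker boost can fool you into blaming heme supply.

Not every lab sees the same thing, so compare your strain on soy, 2.5 g/L filtered hemoglobin, 500 mg/L fresh unautoclaved hemin, soy plus hemin, and plain medium. Subtract untransformed-host readings for each. Stay with soy if it keeps pace, adding hemin only if that helps. Otherwise, buy the winner.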